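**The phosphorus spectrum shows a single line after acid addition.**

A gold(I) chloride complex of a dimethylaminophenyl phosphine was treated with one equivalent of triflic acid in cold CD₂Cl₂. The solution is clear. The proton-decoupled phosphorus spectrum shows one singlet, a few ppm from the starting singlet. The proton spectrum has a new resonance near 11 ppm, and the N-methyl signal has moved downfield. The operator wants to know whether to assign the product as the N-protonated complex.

A hasty diagnosis of metal loss would throw away a sample that is behaving normally. That diagnosis belongs to phosphine silver chloride complexes, where acid with a weakly coordinating anion can precipitate AgCl and leave the proton on phosphorus. In those samples, disappearance of the silver splitting is a warning, and cold HCl is used to keep the metal attached.

This complex contains gold. Its bond to phosphorus is much less labile, and gold ordinarily produces no resolved phosphorus splitting. A singlet is therefore expected both before and after protonation. There is no reason to change acids or search through temperatures for a doublet.

Keep the triflic acid sample and finish the routine characterization. Integrate the new proton against the six N-methyl protons, and confirm its attachment to nitrogen by ¹H–¹⁵N HSQC. If these agree, report the triflate salt of the N-protonated gold chloride complex, stating the solvent and temperature. Any claim of hydrogen bonding to gold needs evidence beyond the downfield shift.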